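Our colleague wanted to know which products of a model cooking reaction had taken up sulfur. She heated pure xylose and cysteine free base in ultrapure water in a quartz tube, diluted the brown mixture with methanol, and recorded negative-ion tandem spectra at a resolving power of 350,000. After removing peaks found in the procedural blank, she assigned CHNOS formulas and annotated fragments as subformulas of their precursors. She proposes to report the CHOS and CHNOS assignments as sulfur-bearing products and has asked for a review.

Her procedure is appropriate. Restricting fragments to subformulas becomes misleading when a sample may contain elements that the assignment leaves out. In soil or river extracts, for example, ions containing phosphorus, chlorine or fluorine can lie within a peak width of a CHOS ion. The filter then removes the very losses that would reveal them, so measured mass differences must first be compared with a broader list of losses.

This mixture, however, was made from xylose, cysteine free base and water. There was no phosphate buffer or hydrochloride salt, and background peaks were removed using the blank. Her search already covers every element from which the products could form, so a search for phosphorus and halogen losses has no purpose here.

She should confirm the calibration as usual, keep her subformula annotations and report the sulfur-bearing formulas. Each formula may represent several isomers, and a fragment that fits several precursors isolated together cannot be credited to just one. With those ordinary qualifications, the analysis can go ahead.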